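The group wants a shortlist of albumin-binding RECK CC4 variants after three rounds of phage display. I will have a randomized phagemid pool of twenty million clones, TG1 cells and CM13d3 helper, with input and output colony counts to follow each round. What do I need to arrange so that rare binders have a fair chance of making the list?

Rare binders need plenty of copies going into round one. Superinfecting TG1 with CM13d3 would deny them that, because CC4 libraries made that way titer several logs below the parent. I will instead electroporate the pool into DH5alpha already carrying CM13d3, aiming for sixty million transformants to retain about 95% of clones. At the restored 10^10 to 10^11 colony-forming units per mL, 1.5 mL holds hundreds to thousands of copies of each. I will produce all three rounds this way and titer each input before it meets the albumin.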